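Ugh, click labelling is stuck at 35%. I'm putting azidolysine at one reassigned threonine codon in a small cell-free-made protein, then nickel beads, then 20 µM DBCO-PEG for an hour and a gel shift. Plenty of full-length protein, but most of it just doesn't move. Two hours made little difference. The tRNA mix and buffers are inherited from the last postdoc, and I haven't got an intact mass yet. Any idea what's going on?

Most likely, much of your protein has threonine at that codon. If the inherited mix is total or incompletely depleted tRNA, native threonine tRNAs will compete and give full-length, unclickable protein. Translate without azidolysine or its precharged tRNA, and a strong full-length band will show that something else reads the codon. The fix is a defined or properly depleted tRNA mix. If threonine persists in a reconstituted E. coli system, native tRNAs kept for the other threonine codons may be invading yours despite a mismatch, so try transcripts for the whole box with hyperaccurate S12 ribosomes. That may not split threonine cleanly, so check by mass and keep amber suppression without RF1 as the fallback.

Next is azide reduction by TCEP or DTT, so make fresh purification buffers without them. Leave out sodium azide too, since it consumes DBCO.

The click could also be limiting. The plateau argues against simple slowness, but 20 µM is low for this chemistry, so try an aliquot with 200 to 500 µM fresh reagent overnight. Add 1% SDS in case the site is buried, and block any cysteines with iodoacetamide first. Treat your azidolysine-free control identically to check that the shift depends on the azide.

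Get the intact mass on unclicked protein before rebuilding anything. Threonine comes out 53 Da below the expected mass and reduced azide 26 Da below, while the correct mass points to the labelling step.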